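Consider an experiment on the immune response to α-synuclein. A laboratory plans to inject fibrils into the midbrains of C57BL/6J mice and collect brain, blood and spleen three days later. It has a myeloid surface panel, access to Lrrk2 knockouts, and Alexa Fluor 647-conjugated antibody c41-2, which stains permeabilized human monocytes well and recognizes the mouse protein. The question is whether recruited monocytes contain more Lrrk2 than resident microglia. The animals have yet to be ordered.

The choice of mouse matters most. Cultured mouse macrophages hold about one-fifth as much LRRK2 as human macrophages, so wild-type cells may be indistinguishable from knockouts by flow cytometry. Changing clones may not overcome this scarcity.

Order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages reach roughly human levels. Include knockouts in every run and a few nontransgenic littermates.

Begin with spleen. Stain surface markers, fix, permeabilize and titrate c41-2 for the best separation of transgenic from knockout live CD45-positive, CD11b-positive cells. If transgenics separate and littermates do not, native protein is below detection. If neither separates, troubleshoot the stain.

In perfused midbrain, exclude Ly6G-positive neutrophils and divide CD11b-positive cells into CD45-low microglia and CD45-high infiltrates, keeping both Ly6C subsets. For each population, specific signal equals transgenic median fluorescence minus the matching knockout median.

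Evidence for this design is limited, so confirm separation before injecting a cohort. Report the results as overexpression, which may alter cell behavior. For native levels, immunoblot sorted cells.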